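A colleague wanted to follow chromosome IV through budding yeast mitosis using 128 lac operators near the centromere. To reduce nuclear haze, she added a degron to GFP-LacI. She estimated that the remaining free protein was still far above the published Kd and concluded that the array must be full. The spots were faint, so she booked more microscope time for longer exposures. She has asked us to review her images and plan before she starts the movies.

The construct should change first. Her calculation assumes that LacI leaves DNA only by dissociating, but degradation of bound protein also frees operators. With rate constants for dissociation, degradation and association, Kd,app = (koff + kdeg)/kon. LacI has a small koff, so turnover can matter greatly. Below saturation, she could get spots roughly 15 times dimmer than stable protein would give at the same background. Slow GFP maturation accounts for little of that. If background shot noise dominates, compensating would take over 200 times the exposure.

She should remove the degron and lower expression with a weak promoter. Moving GFP to the C-terminus and using symmetric operators should each help severalfold. Excluding nucleosomes offers less than twofold and can wait.

She should then measure binding as follows.

1. Image each variant across a range of expression with identical settings, using unlabelled yeast to subtract autofluorescence.
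2. In each cell, integrate the background-subtracted spot and a surrounding nuclear ring.
3. Find the plateau where spots stop brightening as background rises. Assign it N = 256 molecules, two per operator.
4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) for each variant, letting n vary. If every cell is saturated, report only an upper bound on Kd,app.
6. Use the lowest expression near saturation for the movies.

She should confirm that the plateau scales with operator number and that concentrations agree with tagged proteins of known abundance. A partly filled array at the plateau would inflate her Kd estimate.

The expected penalty is based on a single degron, and direct interference with binding could contribute. She should therefore measure her own brightness ratio instead of deriving it from half-life.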